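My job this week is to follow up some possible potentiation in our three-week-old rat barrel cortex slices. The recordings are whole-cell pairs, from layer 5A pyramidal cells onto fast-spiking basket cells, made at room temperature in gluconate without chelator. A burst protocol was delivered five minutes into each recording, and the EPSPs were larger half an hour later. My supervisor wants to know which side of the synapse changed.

Such growth can arise without bursts, because pyramidal dialysis apparently boosts release here even without chelator. I should expect nearly twofold growth over 20–30 minutes, with fewer failures and a lower paired-pulse ratio. Stable layer 2/3 recordings offer me no reassurance.

I will therefore record without bursts for 45 minutes, then swap in a fresh pyramidal cell in some pairs and a fresh basket cell in others. Renewed growth only after pyramidal swaps would support the presynaptic explanation, which still has little direct evidence. Only growth beyond time-matched untreated pairs can be credited to our bursts.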